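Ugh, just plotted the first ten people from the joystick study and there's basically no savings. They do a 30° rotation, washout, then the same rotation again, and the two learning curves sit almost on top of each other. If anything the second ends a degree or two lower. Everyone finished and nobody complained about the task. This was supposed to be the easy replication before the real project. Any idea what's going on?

My best bet is that your task is mostly driving implicit adaptation. Savings comes largely from recalling an aiming strategy, and people can handle 30° without much of one. Implicit adaptation tends to shrink after washout with normal feedback, because that feedback itself dampens later adaptation. So your slightly lower ending fits, though a degree or two with ten people could be noise.

Before changing anything, plot each person's second-minus-first difference over the first 8 to 16 rotation trials, with a confidence interval. Savings is often brief, so wide bins can hide it. Then look for these patterns:

- If both curves rise gradually and reaction times barely increase at rotation onset, people probably aren't re-aiming. Use 45° to 60° with endpoint feedback and no pressure to start quickly.
- If the first curve levels off within a few trials, there's no room to improve. A larger rotation and more targets will slow initial learning.
- If a few people jump ahead the second time and the rest don't, the average is diluting real savings, and you need a larger sample.

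I'd pilot six to eight people at 60° with four targets, 80 trials per exposure and washout back to baseline. Add a few no-cursor "aim straight at the target" trials after each exposure to separate the components. Keep them in one block, since probes scattered through learning can pick up leftover aiming and make the savings look implicit. If savings still doesn't appear, delay endpoint feedback by one to two seconds, which suppresses implicit adaptation and favors strategy.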